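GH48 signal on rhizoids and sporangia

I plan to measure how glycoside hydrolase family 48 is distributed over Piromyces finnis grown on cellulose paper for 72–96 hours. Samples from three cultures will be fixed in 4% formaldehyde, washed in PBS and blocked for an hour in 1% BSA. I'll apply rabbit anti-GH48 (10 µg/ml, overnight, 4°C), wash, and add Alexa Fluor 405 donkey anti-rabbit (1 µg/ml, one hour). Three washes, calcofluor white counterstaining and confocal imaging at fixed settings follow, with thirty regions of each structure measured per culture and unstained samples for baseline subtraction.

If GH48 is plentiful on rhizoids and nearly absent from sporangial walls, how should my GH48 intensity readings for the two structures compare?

I'm picturing a GH48 molecule on a rhizoid, held in a cellulosome against the paper. Formaldehyde crosslinks it in place, so it should stay through the washes and the cold night, accessible to the primary antibody. Next it acquires Alexa Fluor 405, which is excited near 405 nm and emits around 420 nm. So far, my rhizoids are labelled and my sporangia are nearly dark.

Could stray secondary antibody or fixation fluorescence fill in that difference? At 1 µg/ml, after blocking and washing, I'd expect sticking to be small beside an abundant target, and the unstained samples should account for most autofluorescence.

Then calcofluor arrives. It binds the chitin-containing walls of both rhizoids and sporangia, as well as the cellulose paper around them. It is also excited by the 405 nm laser, and its broad blue emission overlaps that of Alexa Fluor 405. My labelled GH48 now sits on a wall packed with dye that the detector reads in the same channel, and a sporangium with no GH48 glows too. Calcofluor only needs to rival the antibody signal to compress the contrast badly, and with so many binding sites it will probably exceed it. Unstained samples contain no calcofluor, so subtracting them won't remove this contribution.

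I therefore expect both structures to read bright, with the true rhizoid enrichment largely hidden. Sporangia could even read higher because of their substantial walls, while paper fibres could inflate nearby rhizoid readings. These numbers would mainly report polysaccharide staining. I'd switch to a far-red secondary such as Alexa Fluor 647 and image it sequentially with calcofluor, or omit calcofluor and outline the structures by transmitted light. With calcofluor-only and nonimmune rabbit IgG controls confirming a clean antibody channel, rhizoids should then read strongly and sporangial walls near background.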